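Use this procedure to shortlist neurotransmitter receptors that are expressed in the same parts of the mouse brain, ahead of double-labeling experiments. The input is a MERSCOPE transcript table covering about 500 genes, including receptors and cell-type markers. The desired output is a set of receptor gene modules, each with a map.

1. Run independent component analysis on 40 µm bins first. Modules require multiple genes, and the intuitive 10 µm grid can leave many components with only one.
2. Define membership by an absolute loading z-score of at least 3, to exclude weak contributors.
3. Shrink bins only when you need finer maps, checking that expected cell types keep several consistent markers and clusters remain meaningful, since either may deteriorate.
4. Send receptors that load positively together for double labeling, because sharing a bin need not mean sharing a cell.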